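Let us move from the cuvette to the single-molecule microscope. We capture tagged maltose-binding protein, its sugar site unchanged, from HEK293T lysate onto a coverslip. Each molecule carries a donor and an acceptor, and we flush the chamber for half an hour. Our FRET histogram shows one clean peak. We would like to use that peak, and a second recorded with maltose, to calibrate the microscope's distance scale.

You may want to label that peak open, but expect it to be closed. These cells apparently supply a ligand that stays put during washing, however quickly maltose would leave. Watching molecules individually does nothing to empty them.

So change tryptophan 340 to alanine, loosening the site, and record again. You have sacrificed affinity, so flow in 10 millimolar maltose for the closed peak. The passenger is inferred from slim evidence, so check for yourselves: increasing maltose should transfer the population to a second peak, about the predicted distance away.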